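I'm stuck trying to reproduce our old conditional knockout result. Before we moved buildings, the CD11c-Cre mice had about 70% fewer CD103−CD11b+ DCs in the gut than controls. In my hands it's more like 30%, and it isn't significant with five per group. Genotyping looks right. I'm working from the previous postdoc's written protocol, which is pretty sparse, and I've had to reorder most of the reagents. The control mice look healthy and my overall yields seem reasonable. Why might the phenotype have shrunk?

My best bet is that your digest or gating is letting macrophages into the CD103−CD11b+ gate. They share this phenotype and greatly outnumber these DCs, so a little contamination can mask a real loss while yields look normal. First, though, check whether the effect has really shrunk: with five per group, your confidence interval may still include 70%, and the original could have been an overestimate.

If the gap holds up, I'd consider these causes in order:

- New reagents may have changed what you count. A different collagenase or weaker CD64 antibody can blur the separation. Titrate CD64, gate live CD45+CD64−MHCII+CD11c+ cells, exclude B cells and confirm DC identity with CD26.
- You may be sampling or calculating differently. Check the gut region, Peyer's patch removal, age and sex, and whether the old figure was a percentage or an absolute count. In colon, this gate also holds CD64− macrophages, which could dilute the effect if your knockout spares them. Plot CD14 against CD26 there, exclude CD14+CD26− cells and count the CD14+ and CD14− subsets of CD26+ DCs separately.
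- The move may have changed the microbiota, which can alter gut DC subsets even in healthy mice. Compare health reports and diet, and use co-housed littermate controls.
- Deletion may be incomplete, or your controls may be partly deleted. CD11c-Cre can recombine in the germline, which routine genotyping can miss. Test ear DNA for the deleted allele, especially in Cre-negative controls, and measure deletion in sorted DCs.

The quickest test is to analyse the old FCS files alongside yours with the same gating strategy, and ask the postdoc for their enzyme, antibody clones and dump channel markers. If your knockouts have gained cells, suspect contamination of the gate or poor deletion. If your controls have lost them, suspect the environment, the digest or germline deletion.

Then repeat with eight to ten per group, processing both genotypes together with counting beads. Include migratory DCs from mesenteric lymph nodes, where macrophages interfere much less. If gating and deletion are sound and the effect stays at 30%, it may well depend on the facility, which you could test by transferring microbiota from any archived faeces.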